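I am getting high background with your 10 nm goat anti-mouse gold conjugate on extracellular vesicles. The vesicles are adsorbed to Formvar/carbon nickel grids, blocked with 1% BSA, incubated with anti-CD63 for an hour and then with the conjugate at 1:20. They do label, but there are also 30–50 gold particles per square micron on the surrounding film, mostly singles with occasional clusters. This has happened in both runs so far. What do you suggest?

My first suggestion is to dilute the conjugate further and strengthen the block, since scattered singles usually mean nonspecific sticking to the film. These are the likely causes, in order:

1. The conjugate is in excess or the film is underblocked. Compare 1:50 and 1:100. Block for 30 minutes with 1% BSA, 5% normal goat serum and 0.1% fish gelatin, keep blocker in both antibody diluents, and wash six times for three minutes after each antibody.
2. The primary is sticking to the film. Titrate it down, starting around 2–5 µg/mL.
3. The preparation contains CD63-bearing membrane fragments, making some background real labeling. Try fresh vesicles purified by size exclusion or a density gradient.

To distinguish these in one run, include a no-primary grid and a no-vesicle grid given both antibodies, under your current conditions. Gold without primary implicates the conjugate or block. If only the no-vesicle control is dirty, suspect the primary. If both are clean, look to the preparation.

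For the clusters, spin the diluted conjugate at about 2,000 g for five minutes and use the supernatant. Keep grids wet throughout, and avoid detergent, which can damage vesicles.

If the no-primary grid stays dirty at 1:100, try an acetylated BSA diluent and send us the lot number and images.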